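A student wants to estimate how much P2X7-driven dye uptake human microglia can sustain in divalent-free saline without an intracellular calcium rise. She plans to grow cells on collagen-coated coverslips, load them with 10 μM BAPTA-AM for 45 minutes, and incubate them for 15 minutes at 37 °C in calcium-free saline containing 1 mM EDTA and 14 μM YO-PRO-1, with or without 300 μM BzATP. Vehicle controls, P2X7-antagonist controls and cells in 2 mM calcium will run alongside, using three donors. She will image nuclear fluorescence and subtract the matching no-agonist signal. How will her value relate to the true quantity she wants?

Let's first write down her target, which is uptake in divalent-free saline without a calcium rise. Removing calcium and magnesium relieves inhibition of P2X7 and increases free agonist, so uptake may exceed that in 2 mM calcium. That enhancement belongs to the quantity she wants, so we needn't count it as bias.

Could a calcium rise survive the chelation? BAPTA can be overwhelmed by sustained influx, but with no added calcium and 1 mM EDTA outside, we have essentially removed that supply. What remains is a finite release from stores, perhaps through P2Y receptors. AM loading relies on cellular esterases, which microglia have, and it normally concentrates BAPTA well above the bath level. To mislead us, a small, brief, buffered transient would have to drive much of a 15-minute dye signal. That is unlikely, and a calcium indicator on a parallel coverslip could confirm it.

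Next we ask what the imaging assay borrows from its usual use on adherent cell lines. It needs cells to remain attached and intact, with nuclear DNA available to report dye entry. Integrin binding to collagen requires divalent cations, and warm EDTA readily lifts many lines. Cultured microglia, like macrophages, generally cling much more firmly and often need scraping or enzymes to harvest. We may see rounding and some loss, but because she measures fluorescence per nucleus, the loss would have to be substantial and related to uptake to shift her answer much. With gentle handling over 15 minutes, that is not my expectation, and before-and-after cell counts would expose it.

We should therefore expect her subtracted value to be a reasonable estimate of the true calcium-independent uptake under these conditions, in relative fluorescence units. BzATP should give a clear signal that the antagonist largely removes. The value applies to divalent-free saline, so its ratio to the 2 mM calcium result is not the calcium-independent fraction of physiological uptake.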